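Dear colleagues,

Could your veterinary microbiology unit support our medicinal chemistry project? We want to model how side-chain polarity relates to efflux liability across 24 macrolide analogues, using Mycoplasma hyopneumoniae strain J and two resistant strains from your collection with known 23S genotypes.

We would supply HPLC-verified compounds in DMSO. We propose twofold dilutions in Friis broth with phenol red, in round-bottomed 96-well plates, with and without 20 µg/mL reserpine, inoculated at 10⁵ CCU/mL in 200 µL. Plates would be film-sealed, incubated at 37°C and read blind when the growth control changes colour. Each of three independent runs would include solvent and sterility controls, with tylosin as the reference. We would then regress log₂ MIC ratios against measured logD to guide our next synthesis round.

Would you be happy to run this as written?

Your readout depends on acid production, so anything that slows metabolism can look like antibiotic activity. DMSO could do this, but the solvent control covers it at a matched final concentration. Film sealing limits the gas exchange that would shift phenol red. Acidification also weakens macrolides, although reading when the growth control first turns keeps that effect small.

Friis broth is rich in serum, which may bind your more lipophilic analogues. That would distort absolute MICs, but should largely cancel in a ratio for the same compound. Differences in ribosomal affinity should cancel similarly, provided the resistant strains give endpoints within the dilution range.

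Reserpine is harder to dismiss because it appears on only one side of the ratio. It is a lipophilic weak base, here at roughly 33 µM, and this slow, fastidious organism has just one exposed membrane. It could disturb that membrane or slow acid production independently of any pump. Treated wells would then still be red when the untreated control turns, giving falsely low MICs. None of your listed controls clearly tests reserpine alone, and any increase in permeability could vary with logD, producing a convincing but misleading slope.

Conversely, serum may bind much of the reserpine, and a 23S genotype tells us nothing about whether a strain has a reserpine-sensitive macrolide pump. Ratios near one could therefore mean that the assay cannot detect efflux, rather than that your analogues escape it.

We would be happy to run it with two additions. First, we would include a reserpine-only growth control for each strain, reading the treated wells against it and lowering the dose if it lags. Second, we would pilot tylosin and a few analogues spanning your logD range, proceeding to all 24 only if a tolerated dose gives reproducible shifts of about fourfold. We are confident that the control is needed, but unsure whether these strains will show enough efflux to model.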